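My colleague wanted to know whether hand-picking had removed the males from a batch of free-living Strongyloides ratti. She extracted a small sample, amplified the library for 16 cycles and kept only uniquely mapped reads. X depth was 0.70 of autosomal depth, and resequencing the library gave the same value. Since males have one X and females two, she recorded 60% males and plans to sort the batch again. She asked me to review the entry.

Low X depth can arise from missing X copies or from X fragments amplifying poorly. In S. ratti, the X is roughly 20% GC against 22% for the autosomes. That small gap is thought to explain why amplified libraries from XX animals can lack about a third of the expected X coverage. Her result is therefore compatible with perfect sorting. Resequencing repeats the library's bias, and unique-read filtering cannot recover lost fragments.

Before sorting again, she should establish the ratio for known females. Infective larvae are convenient because all are XX. She should prepare several libraries with her original DNA input, enzyme and cycle count, then sequence and filter them identically. Calling their average X:autosome ratio b, the male share is 2(1 − 0.70/b). This is a share of DNA, and equals a head count only if the worms contribute equally.

The effect rests on thin evidence and may not appear in her hands. Controls near 0.70 would indicate no detectable males, whereas controls near 1 would support her entry. She should report uncertainty from the replicates either way.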